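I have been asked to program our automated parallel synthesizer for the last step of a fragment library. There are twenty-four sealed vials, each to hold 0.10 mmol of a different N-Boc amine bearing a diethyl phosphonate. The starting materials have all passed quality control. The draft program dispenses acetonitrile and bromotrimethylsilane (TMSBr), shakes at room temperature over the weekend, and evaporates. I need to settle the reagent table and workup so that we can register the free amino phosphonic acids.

A hasty run could register compounds as pure when they contain N-ethyl amine. Each diester releases two equivalents of ethyl bromide, which stays in the vial while the Boc group comes off. Leaving out base is no guarantee, since these dry conditions may not produce enough acid to protonate the nitrogen. Evaporation comes too late.

I need 3-mercaptopropyl silica and triethylamine together in every vial. The base presumably helps the thiol capture ethyl bromide, whereas base alone could worsen alkylation.

1. I will weigh dry silica supplying three to four equivalents of thiol. Grams equal substrate mmol times equivalents, divided by loading in mmol/g, so four equivalents at 1.2 mmol/g means 0.33 g per vial.
2. Under nitrogen, I will add substrate, 0.40 mmol of triethylamine and enough dry acetonitrile for the shaker to keep the slurry moving.
3. With the block at 0 °C, I will dispense 0.80 mmol of TMSBr dropwise, then shake at room temperature.
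4. I will follow quenched aliquots by LC-MS until both esters and Boc are gone, allowing up to about two days. Silica consumes some TMSBr, so stalled vials get more.
5. I will filter, rinse with acetonitrile, evaporate and stir each residue in aqueous methanol for an hour to hydrolyze the silyl esters. Washing the silica with aqueous methanol will recover retained product.
6. I will remove triethylammonium salts by ion exchange, making hydrochlorides where solubility requires it.

Only then will I take proton spectra, because triethylammonium mimics N-ethyl signals. Anything 28 mass units heavy could be N-ethyl product, with methylene protons near 3.2 ppm, or monoethyl ester, near 3.9 ppm. Persistent alkylation calls for more thiol and less time.

The evidence is limited to piperidines, and these amounts are starting points, so I will run a couple of vials first.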